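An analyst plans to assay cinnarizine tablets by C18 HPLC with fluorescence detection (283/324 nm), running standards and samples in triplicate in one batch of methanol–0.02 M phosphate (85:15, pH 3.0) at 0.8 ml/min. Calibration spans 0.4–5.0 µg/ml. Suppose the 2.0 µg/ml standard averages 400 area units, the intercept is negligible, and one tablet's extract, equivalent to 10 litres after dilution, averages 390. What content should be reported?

A cinnarizine molecule must first leave the tablet and remain dissolved through dilution and the wait in the autosampler. As a lipophilic weak base, it could precipitate or stick to surfaces in neutral water. In the methanol-rich or acidified diluent ordinarily used for such an assay, however, about 2 µg/ml is readily held in solution. Nothing described suggests a loss here, and the molecule should reach the injector intact after ordinary bench handling.

On injection, it enters the mobile phase, where it is largely protonated, and spends a few minutes partitioning between liquid and C18 surface. An error of 0.1 pH unit, one percentage point of methanol or 0.01 M buffer could alter that residence time and perhaps its fluorescence yield. However, molecules from the standard and the tablet meet the same batch of mobile phase, so they elute and emit alike, and any preparation error cancels in the area ratio. To shift the result by even 2%, conditions would have to change appreciably between injections, or the peak would have to move onto a fluorescent excipient. Neither is likely with one capped reservoir and a simple tablet extract measured at selective wavelengths.

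The molecule then spends only about a second in the detector's light, with the same exposure for standard and sample at 0.8 ml/min. The two responses are almost equal and lie well within the calibration range, so the proportional calculation is sound.

The diluted extract contains 2.0 × 390/400 = 1.95 µg/ml. Multiplying by the equivalent volume of 10,000 ml gives 19,500 µg, so the content to report is 19.5 mg of cinnarizine in that tablet.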